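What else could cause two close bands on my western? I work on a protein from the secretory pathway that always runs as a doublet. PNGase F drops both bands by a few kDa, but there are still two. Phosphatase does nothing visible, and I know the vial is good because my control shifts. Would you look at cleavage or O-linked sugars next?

Your protein still had its N-glycans when you added phosphatase. Such doublets sometimes merge only after both treatments, perhaps because glycans mask the shift or the phosphate is inaccessible. A good vial excludes neither possibility. The evidence is slim, but one blot will check your case. Denature, add nonionic detergent to counter the SDS, digest with PNGase F, and then add phosphatase with cofactors. Include matched mock and single digests. If PNGase F leaves two bands and both enzymes give one of their combined intensity, phosphorylation is your likely answer.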